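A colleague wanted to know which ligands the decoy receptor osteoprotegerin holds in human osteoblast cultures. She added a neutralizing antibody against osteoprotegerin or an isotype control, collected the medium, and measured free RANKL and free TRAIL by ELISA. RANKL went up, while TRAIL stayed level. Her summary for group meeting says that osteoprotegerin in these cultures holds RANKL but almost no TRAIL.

That summary could be writing off a large pool of bound TRAIL. Ignoring turnover, each rise is roughly the bound pool multiplied by the fraction the antibody displaces. An antibody can free one ligand and leave another attached, even where their binding sites overlap.

She should test release of each ligand from preformed complexes. She can coat wells with osteoprotegerin, block them, and load ligand, starting at 2 ng/ml for two hours at room temperature. Loading must come first, or she will measure only prevention of binding. Next come about six hours with ligand alone, ligand plus isotype, or ligand plus antibody titrated around her culture dose, all at constant ligand concentration. After washing, she should detect retained ligand with a biotinylated anti-ligand antibody and streptavidin-HRP. With clear, unsaturated, background-subtracted signals, the fraction displaced is 1 − (antibody signal / isotype signal).

If TRAIL comes off, and her ELISA truly reports free TRAIL, the flat level suggests a small pool or rapid clearance. Otherwise it is inconclusive, and she should measure the complexes directly.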